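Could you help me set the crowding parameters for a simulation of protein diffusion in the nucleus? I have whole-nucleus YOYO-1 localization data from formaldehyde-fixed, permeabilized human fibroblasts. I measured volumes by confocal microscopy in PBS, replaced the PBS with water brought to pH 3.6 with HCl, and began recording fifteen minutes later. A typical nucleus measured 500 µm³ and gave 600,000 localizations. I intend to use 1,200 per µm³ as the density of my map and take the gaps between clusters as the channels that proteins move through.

Your count and your volume describe different states of the nucleus. Sudden acidification removes roughly 40% of the volume within ten minutes, despite fixation and low salt.

Without paired measurements, estimate the density during recording as N/(0.6 × V). That is 600,000/300, or 2,000 per µm³, about 1.7 times your value. Your 1,200 refers to the PBS volume, so label it accordingly. The factor 0.6 has thin support from one cell line, so check it with before-and-after confocal stacks of the same nuclei.

The channels matter more. Uniform contraction would shorten lengths by about 16%, but enlarging the map cannot be assumed to restore the gaps.

Collect new maps for the simulation. Seal stained, RNase-treated cells in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. Allow three to five hours for the pH to approach 3.7, monitoring a parallel sample, and record when fluorescence is near 20% of its initial level. This distorts much less and yields more localizations. Do not apply 0.6 to those maps.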